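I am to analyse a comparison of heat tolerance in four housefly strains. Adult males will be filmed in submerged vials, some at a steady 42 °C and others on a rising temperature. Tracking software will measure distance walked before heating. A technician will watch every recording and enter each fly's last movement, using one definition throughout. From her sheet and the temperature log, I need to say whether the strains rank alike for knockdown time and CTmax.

Two heat assays and a tracker make me think about scoring bias. When software picks the last movement of houseflies in submerged vials, it calls knockdown earlier than a person does under constant heat, yet returns a higher CTmax on ramps with the same noise threshold. If my endpoints came from software, I would need manual scores from every strain in each assay.

But where do my numbers come from? The tracker only measures walking before the heat starts. Every knockdown time and every ramp endpoint will be the technician's own call. The discrepancy I am remembering lies between automated and manual values, and whatever causes it, I have no automated endpoints for it to affect.

So the ordinary analysis applies. Knockdown time runs from the start of exposure to her recorded last movement. CTmax is the logged temperature at her recorded time on the ramp. I will estimate each strain's mean and uncertainty within each assay, then compare the rankings, using her values with no tracking correction.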